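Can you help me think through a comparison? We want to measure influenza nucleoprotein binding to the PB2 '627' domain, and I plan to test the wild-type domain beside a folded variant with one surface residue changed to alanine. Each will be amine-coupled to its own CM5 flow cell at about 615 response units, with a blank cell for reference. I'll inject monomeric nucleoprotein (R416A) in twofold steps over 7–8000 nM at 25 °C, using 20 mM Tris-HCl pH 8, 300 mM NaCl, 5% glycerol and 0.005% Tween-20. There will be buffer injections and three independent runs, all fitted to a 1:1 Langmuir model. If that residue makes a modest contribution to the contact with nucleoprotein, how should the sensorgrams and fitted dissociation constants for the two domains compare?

The step most likely to treat your two domains differently is amine coupling, which attaches them through lysines and can obscure the binding face. That mostly reduces the active fraction, changing the plateau without much affecting affinity. Unless the substituted residue is itself a lysine, both should be affected similarly. Tris would compete during coupling, so use an amine-free buffer for that step, but it is harmless during binding.

Nucleoprotein is basic and could stick to the carboxylated dextran, although 300 mM NaCl and the reference cell should keep this small, with Tween limiting hydrophobic adsorption. The salt could also mute a charged residue's contribution, but is unlikely to erase a real contact. Glycerol mismatches cause bulk shifts, which matched buffer and referencing handle, and R416A suppresses the oligomerisation that would otherwise add avidity.

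You should therefore see concentration-dependent binding to both domains, with the variant giving smaller responses at subsaturating concentrations, probably dissociating faster, and needing more nucleoprotein to approach a similar plateau. Its fitted dissociation constant should be modestly higher, roughly two- to fivefold for a loss of 0.4–1 kcal/mol. Fit the maximum response separately for each surface, and treat a constant approaching 8 µM as approximate.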